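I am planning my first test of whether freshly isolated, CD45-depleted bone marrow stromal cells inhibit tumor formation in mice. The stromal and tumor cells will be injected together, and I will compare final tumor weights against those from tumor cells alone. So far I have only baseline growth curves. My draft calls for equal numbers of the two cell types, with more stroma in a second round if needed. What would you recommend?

Build the experiment around 10⁵ stromal cells with 10⁶ tumor cells. Inhibition that is plain at this one-to-ten ratio can become marginal at one-to-one and vanish at two-to-one, so your draft could miss it in both rounds. Whenever a high ratio shows nothing, reduce the stroma before altering anything else.

This behavior may not hold everywhere, as findings differ between labs. Verify it in your model with 0, 0.1, 1, and 2 stromal cells per tumor cell, keeping tumor cell numbers constant and weighing tumors after roughly two weeks.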